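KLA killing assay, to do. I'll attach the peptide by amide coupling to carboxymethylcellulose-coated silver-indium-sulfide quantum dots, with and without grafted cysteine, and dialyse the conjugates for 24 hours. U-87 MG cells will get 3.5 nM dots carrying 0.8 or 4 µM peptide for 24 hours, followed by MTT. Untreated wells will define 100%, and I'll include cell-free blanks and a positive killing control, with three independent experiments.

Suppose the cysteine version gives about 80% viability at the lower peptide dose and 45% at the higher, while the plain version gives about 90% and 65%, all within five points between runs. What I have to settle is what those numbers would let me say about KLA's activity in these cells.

Suppose we credited KLA and turned out to be wrong. The obvious suspect would be the dots or their coating, since untreated wells and blanks can't reveal carrier toxicity. But we hold the dots at 3.5 nM while raising the peptide fivefold. Even if the carrier caused the entire low-dose loss, it would account for only 20 points with cysteine and 10 without. A constant carrier effect can't explain the further falls of 35 and 25 points, which are well beyond the variation between runs.

So we need something that rises with loading. Leftover coupling reagent could, but carbodiimide hydrolyses in water and its small products should largely clear during 24 hours of dialysis with fresh changes. More cationic peptide could also draw more dots into cells. That would require substantial toxicity from a fairly benign, cadmium-free carrier, which is less likely than injury from micromolar amounts of a membrane-disrupting peptide once delivered.

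Finally, MTT measures reducing activity, and KLA acts on mitochondria, so some of the lost signal may come from impaired or slower-growing cells that are still alive.

We can say that dot-conjugated KLA lowers MTT viability in U-87 MG cells in a dose-dependent way, and that the cysteine formulation is more active, reaching 45% against 65% at 4 µM. These figures describe the conjugates, so they don't give us the potency of free KLA or show why cysteine helps. Peptide-free dots would let us apportion the small low-dose losses, and a direct death assay would establish how much is killing.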